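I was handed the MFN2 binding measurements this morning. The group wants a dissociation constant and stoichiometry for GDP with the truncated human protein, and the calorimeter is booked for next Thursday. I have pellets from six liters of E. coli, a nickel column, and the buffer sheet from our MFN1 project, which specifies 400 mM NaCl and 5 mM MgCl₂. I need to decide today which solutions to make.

My titration needs vacant sites, and that sheet won't provide them. Unlike MFN1, MFN2 would come through still holding the bacteria's nucleotide, mostly as dimers, and I would underestimate its binding capacity.

So I'll cross out the early magnesium and raise the salt. I can't tell which matters more, since they have only been changed together. I need 1 M NaCl for lysis, nickel washing and elution, and 800 mM for overnight dialysis with tag cleavage. The second nickel pass stays magnesium-free too. All of this happens at 4 °C in HEPES, pH 7.5, with 2.5 mM β-mercaptoethanol. Only my gel filtration buffer gets 150 mM KCl and 5 mM MgCl₂, in 20 mM HEPES without DTT.

Before Thursday I want light scattering to show about 50 kDa. That could still be GDP-bound monomer, so I'll also denature a sample for ion-pair reversed-phase HPLC at 254 nm. If it's clear, I'll inject 1–2 mM GDP into 80 µM protein. A stoichiometry somewhat below one won't by itself mean the purification failed.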